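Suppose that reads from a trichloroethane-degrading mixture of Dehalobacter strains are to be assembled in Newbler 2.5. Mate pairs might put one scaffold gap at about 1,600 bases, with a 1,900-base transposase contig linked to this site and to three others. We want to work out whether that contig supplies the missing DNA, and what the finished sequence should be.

Links to four sites suggest four copies collapsed into one contig. Write two of the loci as A–R–B and C–R–D, where R is the repeat. Reads inside R are indistinguishable, and Newbler probably pools them and then extends into one flank. The resulting contig often has the form R–b, where b is the start of B.

At C–R–D, therefore, R fits while b conflicts with D. Requiring complete agreement loses a true bridge, and concatenation imports b and doubles the shared bases.

It follows that we need local overlaps. Search each flank's gap-facing 1,000 bases against all contigs by BLASTN, requiring identity above 95% and E below 1e-10. Search b separately, and trim it if it matches B and lacks support from reads anchored here. Otherwise retain both paths for long-insert pairs or PCR.

Counting shared bases once gives:

fill = contig length − trimmed tips − left overlap − right overlap.

A 60-base tip and overlaps of 140 and 100 would leave 1,600 bases, matching the estimate. With pairs supporting both junctions, close the gap as C–R–D.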